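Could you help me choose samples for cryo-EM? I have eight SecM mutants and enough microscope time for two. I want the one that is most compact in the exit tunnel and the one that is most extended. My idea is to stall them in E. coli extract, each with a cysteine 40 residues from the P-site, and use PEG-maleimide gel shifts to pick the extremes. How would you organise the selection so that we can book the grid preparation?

Choose them by where labelling falls off along the chain, because the extremes at position 40 could give you the wrong pair. Out there, each SecM construct labels up to its own plateau, and an extended one can reach only about half the level of a compact one. Inverting the ranking will not rescue it, as some compact chains label weakly too.

I would scan all eight, although nobody has formally shown that this outperforms one position.

First, put single cysteines at 45, 40, 35, 30, 25 and 20 in each mutant and in known compact and extended references. Should any mutant fail to arrest, end every mRNA at the arrest site with no stop codon.

Next, give isolated complexes two hours on ice with 1 mM 5 kDa PEG-maleimide, followed by ten minutes with 100 mM DTT.

Then plot the shifted fraction against position, adding outer sites if it is still climbing at 45. Mark where each curve falls steeply from its own plateau and remains low.

Book grids for the mutant that drops furthest from the P-site, your compact candidate, and the one that drops closest, your extended candidate.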